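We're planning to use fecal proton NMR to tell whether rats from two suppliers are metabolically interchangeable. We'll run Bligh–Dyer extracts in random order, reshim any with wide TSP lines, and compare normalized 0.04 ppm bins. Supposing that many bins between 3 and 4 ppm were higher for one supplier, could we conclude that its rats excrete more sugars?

Consider what a bin contains: all the intensity at that position, whatever its origin. If an overlapping contributor differs between groups, it produces a convincing effect in the wrong quantity. Cell biologists face this with dynasore, a drug whose own short-lived fluorescence blends with a green reporter's and looks like evidence that proteins are binding.

For you, the hidden contributor would probably be macromolecules that survive extraction. More of them would lift many adjacent bins together, even after normalization, and you would infer extra sugar where there was none.

So you couldn't conclude that yet. Bligh–Dyer extracts can retain broad background at 1–5 ppm that differs among samples, and narrow TSP doesn't exclude it. See whether the gaps between peaks differ by supplier. Ultrafilter matched fecal water from both groups at 3 kDa, after ten filter rinses, and use those spectra to tune a local-minimum subtraction, beginning at 175 Hz. Believe the difference if it withstands nearby widths and shows in the filtrates, and confirm the key sugars by standard addition.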